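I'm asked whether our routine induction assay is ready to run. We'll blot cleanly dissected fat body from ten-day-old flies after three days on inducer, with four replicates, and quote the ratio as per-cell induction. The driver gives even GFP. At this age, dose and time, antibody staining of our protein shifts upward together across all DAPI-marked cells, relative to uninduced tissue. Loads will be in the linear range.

I'm assigning a group's average to its members, which fails when an unchanged majority waters down a changed few. A repeat concentrated on a sex chromosome can look barely sex-biased for that reason, thanks to its copies elsewhere. In fat body, a protein can accumulate in a minority of cells despite uniform GFP, leaving the blot far below their true level.

That requires cells that don't respond. Our staining is of the protein itself, under the assay's conditions, with every cell counted, and they all move together. The bulk ratio is therefore a reasonable per-cell estimate, and I'll run the assay as written.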